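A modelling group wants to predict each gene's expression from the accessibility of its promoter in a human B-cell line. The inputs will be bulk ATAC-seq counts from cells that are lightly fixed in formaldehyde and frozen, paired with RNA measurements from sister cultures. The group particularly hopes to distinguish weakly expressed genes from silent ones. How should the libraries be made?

A promoter's count combines Tn5 insertions due to open chromatin with background insertions. Separating weak promoters from closed ones therefore depends on contrast, which transcription start site enrichment measures. Fixation reduces that contrast, and the usual 37 °C tagmentation passes the loss on to the model. In fixed human B cells, 55 °C recovers part of it, raising enrichment about 1.5-fold, although it lowers enrichment in native nuclei. The price is more mitochondrial reads. Allow sequencing depth for those, and tagment all the model's samples at 55 °C for 30 minutes.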